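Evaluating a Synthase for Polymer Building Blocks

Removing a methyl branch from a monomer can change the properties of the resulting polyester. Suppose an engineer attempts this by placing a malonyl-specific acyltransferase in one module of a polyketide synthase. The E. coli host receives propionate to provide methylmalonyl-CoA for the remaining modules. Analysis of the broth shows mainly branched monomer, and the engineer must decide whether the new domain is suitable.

It is tempting to diagnose misfolding or ketosynthase gatekeeping. However, the product ratio approximates module selectivity multiplied by the ratio of available substrates. Propionate enlarges the methylmalonyl-CoA pool, whereas native malonyl-CoA stays scarce, particularly after growth stops. The less preferred substrate can therefore win through abundance.

Correct the supply before evaluating the domain. Install matC and matB from Rhizobium trifolii, which let cells import malonate and convert it to malonyl-CoA. At OD600 0.6 in rich defined medium, cool cultures to 18 °C and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate. Harvest after six days, alongside controls lacking the genes, the malonate or both.

Report each monomer's titre and their molar ratio, and base the decision on the fully supplemented cultures. The ratio can shift by two orders of magnitude, even while the desired titre remains low. Experience across domains is limited, so use the controls to verify a real gain in desmethyl monomer. Folding and gatekeeping become reasonable suspects if malonyl-CoA demonstrably rises and the products do not respond.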